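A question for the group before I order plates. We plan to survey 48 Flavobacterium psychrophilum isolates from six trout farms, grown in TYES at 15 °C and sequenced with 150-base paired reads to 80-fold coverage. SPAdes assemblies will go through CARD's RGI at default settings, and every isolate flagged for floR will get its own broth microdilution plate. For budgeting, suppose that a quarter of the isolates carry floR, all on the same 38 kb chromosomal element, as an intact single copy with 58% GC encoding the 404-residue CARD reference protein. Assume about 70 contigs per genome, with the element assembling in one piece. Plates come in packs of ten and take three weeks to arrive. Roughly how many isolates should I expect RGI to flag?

A quarter of 48 gives us twelve carriers, so we need to see whether anything between the DNA and the report would lose them. Because they share one element, a systematic failure could lose all twelve together.

The gene is 58% GC in a genome that is typically about 32%, so library bias could reduce its coverage. But we would need roughly an eightfold drop from 80-fold before assembly became doubtful, and we are assuming the element assembles whole. That also disposes of contig breaks.

Next, RGI predicts genes with Prodigal before comparing proteins, and a coding model suited to AT-rich DNA may score a foreign gene poorly. Against that we have its length. At 32% GC, about one random codon in thirteen is a stop, and even at 58% it is about one in twenty-nine, so 404 uninterrupted codons are strong evidence of a gene, and Prodigal gives long reading frames credit for that. This argument leaves out competition from overlapping predictions and the choice of start codon. A slightly misplaced start should merely turn a Perfect hit into a Strict one, and both are reported by default. Complete omission remains a risk, but not one we have grounds to forecast.

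Once called, a protein matching the CARD reference will comfortably clear its cutoff. Distantly related native transporters should fall among the Loose hits, which are not reported by default, so we expect no extra flags.

We should expect about twelve flagged isolates and order two packs now, leaving eight plates for quality control and repeats. I am fairly confident, given your assumed prevalence. When the assemblies arrive, run a quick nucleotide search for floR directly against them, which would catch any carrier the gene caller skipped.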